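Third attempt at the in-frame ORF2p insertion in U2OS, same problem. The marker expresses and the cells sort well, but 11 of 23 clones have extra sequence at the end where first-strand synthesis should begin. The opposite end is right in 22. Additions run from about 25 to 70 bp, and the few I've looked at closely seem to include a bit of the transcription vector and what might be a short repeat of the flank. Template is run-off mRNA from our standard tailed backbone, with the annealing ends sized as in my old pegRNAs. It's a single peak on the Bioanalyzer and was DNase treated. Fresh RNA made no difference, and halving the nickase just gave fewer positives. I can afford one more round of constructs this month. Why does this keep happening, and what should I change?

Most likely your pegRNA-sized annealing sequence is too short. ORF2p favors poly(A) and tolerates mismatched primers, so it can apparently start on the tail and copy everything between there and the intended site. That would add vector bases and repeat the flank. Confirm by aligning all 11 additions to the full transcript.

Lengthen both annealing ends to about 30 nt, since 50 can reduce efficiency. Use a PCR transcription template to make one version with the tail directly attached. As an untested backup, end another exactly at the annealing sequence, though losing the tail can reduce stability and ORF2p recruitment. Supply ORF2p separately, and compare pooled junctions against your current construct before cloning. The gain may vary by locus, and check both ends, as the good one can pick up deletions.

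Failing that, move this junction into an intron or UTR. Meanwhile, fully sequence your clean clones, as at least 11 have both ends right.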